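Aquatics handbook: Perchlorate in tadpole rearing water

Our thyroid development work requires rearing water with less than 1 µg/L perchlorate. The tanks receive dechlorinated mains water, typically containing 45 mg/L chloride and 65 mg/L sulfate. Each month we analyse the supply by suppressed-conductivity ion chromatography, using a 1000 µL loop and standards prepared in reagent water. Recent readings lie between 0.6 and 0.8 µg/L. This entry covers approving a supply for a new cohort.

1. Withhold approval on uncorrected readings. Everyday anion levels create a tail that distorts perchlorate, so large injections can underestimate 1 µg/L by 30–50%. Clean check standards cannot expose this.

2. Spike comparable perchlorate-free water at 1 and 5 µg/L. Recovery is its response divided by an equal reagent-water standard's response. The low spike matters most, because losses grow as concentration falls. Published experience is mixed, making this local check essential.

3. Compare 500, 750 and 1000 µL injections. Seek 85–115% recovery with adequate sensitivity, since larger volumes lose more.

4. If none qualifies, remove sulfate, chloride and carbonate with barium/silver/hydrogen-form cartridges. Rinse with 15 mL water, load at up to 2 mL/min and discard the first 6 mL. Add calcium chloride if calcium is low or unknown, because the barium resin needs calcium.

5. Treat blanks and low spikes identically, require resolution of at least 1.3, and validate your reporting limit, because cleanup may not reach 1 µg/L.

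6. Divide earlier readings by recovery at matching volume and level. Confirm probable exceedances by mass spectrometry.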